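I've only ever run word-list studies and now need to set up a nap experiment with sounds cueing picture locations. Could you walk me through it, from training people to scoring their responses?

I'd use 50 pictures, each with its own location on a grid and a brief matching sound, such as a cat with a meow.

Show each picture in place with its sound, then have people drag it from the centre to its location, with feedback. Drop items once they're placed within about 4 cm twice running, much like learning words to criterion. Test everything without feedback, then split the items into cued and uncued sets matched on error.

Allow a 90-minute early afternoon nap with EEG, eye and chin channels, over white noise at about 40 dB. Once slow-wave sleep is stable, play the 25 cues at around the noise level, five seconds apart, in several shuffled rounds. Pause at any arousal. Stable N2 is a reasonable fallback if deep sleep doesn't come.

Retest 15 to 20 minutes after waking to let grogginess pass, then ask whether they heard anything. Score each response as distance from the target, and compare the pre-to-post change between sets. Expect slightly less forgetting for cued items.

Save the coordinates and also score drift, the distance between each picture's two placements, excluding wild pre-nap guesses. Cues may preserve a slightly wrong memory, which error can miss. Drift is useful if, with both sets pooled, it's smaller than final error for most people. Choose your primary score beforehand and report both, since stable needn't mean accurate.

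The effect is small, so plan on 60 or more usable sleepers, plus a quarter extra for poor naps. Pilot a few first to settle the volume and check that every sound leaves an EEG marker.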